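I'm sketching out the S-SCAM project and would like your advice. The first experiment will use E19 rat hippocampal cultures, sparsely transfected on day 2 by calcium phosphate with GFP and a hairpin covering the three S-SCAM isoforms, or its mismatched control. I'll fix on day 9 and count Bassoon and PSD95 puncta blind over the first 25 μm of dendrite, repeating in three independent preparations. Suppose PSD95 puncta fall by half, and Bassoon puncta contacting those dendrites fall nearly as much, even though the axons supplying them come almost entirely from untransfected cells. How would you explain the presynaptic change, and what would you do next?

Sparse transfection places the manipulation in the receiving neuron, so a change in the axons contacting it must largely arise across the synapse. There is a natural route for this. S-SCAM is a postsynaptic scaffold that binds neuroligins and, through beta-catenin, associates with N-cadherin. Neuroligins engage axonal neurexins to organise release sites. Losing the scaffold could therefore leave a dendrite less able to induce or retain terminals, even when the axons are normal.

Direct knockdown in the presynaptic cells is a poor alternative. Transfected axons, including autapses, would have to supply roughly half the contacts to explain the loss, whereas they supply very few.

A more credible concern is an off-target effect, since a mismatched hairpin need not share the active hairpin's unintended targets. Such effects can reduce synapse numbers substantially. They would change which postsynaptic molecule is responsible, although the effect on the axons would still be indirect. Altered geometry could also shift the counts, because thinner dendrites have fewer chance overlaps with Bassoon puncta. However, chance overlaps would have to dominate the counts to produce a near halving, and the parallel loss of PSD95 favours a real loss of synapses.

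The likeliest explanation is that postsynaptic S-SCAM is needed to form or stabilise synapses, with Bassoon lost secondarily through weakened trans-synaptic adhesion or signalling. The next experiment should confirm knockdown by staining and attempt rescue with hairpin-resistant S-SCAM at near-normal levels, scoring apposed Bassoon and PSD95 puncta. If that succeeds, staining for neuroligin-1 and N-cadherin, followed by rescue with binding-deficient S-SCAM mutants, would test the route. Reduced miniature EPSC frequency would support a loss of functional inputs, and live imaging would distinguish failed formation from increased elimination.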